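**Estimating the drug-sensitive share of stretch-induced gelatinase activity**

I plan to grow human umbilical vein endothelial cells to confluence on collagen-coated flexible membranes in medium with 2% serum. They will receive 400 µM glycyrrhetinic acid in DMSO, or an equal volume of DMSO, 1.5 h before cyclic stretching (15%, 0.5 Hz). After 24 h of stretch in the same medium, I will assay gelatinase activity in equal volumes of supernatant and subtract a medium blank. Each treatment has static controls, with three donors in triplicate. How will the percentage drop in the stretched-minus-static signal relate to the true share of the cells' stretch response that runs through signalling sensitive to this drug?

The percentage drop will probably overstate the true share, and could approach 100% even if little of the response uses the signalling you mean to block. At this dose, you are likely to be measuring cell injury.

Glycyrrhetinic acid blocks gap junctions at a few tens of micromolar. At 400 µM, this lipophilic compound can damage membranes and mitochondria. Could serum bind enough to protect the cells? Medium with 2% serum holds only roughly 10 µM albumin, so even several binding sites per molecule would leave most of the drug unbound by albumin for over 25 hours.

Dying cells stop making gelatinase in response to stretch, and repeated 15% strain will help detach them. Subtracting the static control removes baseline release but cannot restore that lost response. The DMSO group does not share the injury, and equal supernatant volumes do not correct for it.

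Titrate roughly 10–50 µM instead, choosing a dose that blocks dye transfer while preserving viability and attached cell number after 24 hours of stretch.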